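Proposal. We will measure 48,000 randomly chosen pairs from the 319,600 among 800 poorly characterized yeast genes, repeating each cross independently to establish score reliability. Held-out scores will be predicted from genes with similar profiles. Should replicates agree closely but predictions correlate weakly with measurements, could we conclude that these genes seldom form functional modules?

Review. Noisy colony measurements would be the obvious objection, but close agreement between independent crosses would answer it.

The inference, however, treats failure to find resemblance in sparse records as evidence that none exists. Even identical records cannot be recognized without enough entries in common, and random sampling supplies these in proportion to coverage squared. At 15%, two genes share about 18 partners. Members of real modules would probably often go unmatched, so weak prediction would not establish that modules are rare.

Where half or more of a map is missing, a random panel crossed against every gene can impute better than scattering. The evidence across labs is divided, so repeatedly mask a dense map with known modules to 15% under both designs. If scattering fails there too, the proposed conclusion is unsafe. If the panel does better, cross 61 random genes against all others, using 46,909 pairs, and judge accuracy on 1,091 random non-panel pairs excluded from all similarity and feature calculations.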